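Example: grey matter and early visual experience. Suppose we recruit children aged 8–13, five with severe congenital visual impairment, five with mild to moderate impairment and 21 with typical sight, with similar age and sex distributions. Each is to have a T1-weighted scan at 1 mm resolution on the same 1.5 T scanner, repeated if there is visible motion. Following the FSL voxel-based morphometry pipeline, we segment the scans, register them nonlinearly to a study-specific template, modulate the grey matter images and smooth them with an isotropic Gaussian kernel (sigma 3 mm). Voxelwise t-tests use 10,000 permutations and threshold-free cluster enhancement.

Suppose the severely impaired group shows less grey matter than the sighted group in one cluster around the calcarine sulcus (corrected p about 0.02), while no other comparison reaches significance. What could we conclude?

The location makes biological sense, because the calcarine sulcus contains primary visual cortex and you found it without restricting the search there. The main question is what the grey matter measure represents. Modulated VBM combines thickness, surface area and folding, and depends on where T1 contrast places the grey–white boundary. Early deprivation can alter myelination and shift that boundary. However, less myelin would tend to make more tissue look grey, so it is a poor explanation for a deficit. A smaller cortical area could readily give lower volume even if the cortex appeared thicker.

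With five children, one unusual brain or poor registration could also have considerable influence, especially around such a variable sulcus. To create the cluster, that error would have to be large and happen to fall on visual cortex. This is unlikely if the impairment is ocular and the brains are otherwise normal, but inspect the individual values and registrations, and check that the effect survives adjustment for intracranial volume. Any child with an occipital lesion would need separate interpretation, since the damage could be the cause of the impairment.

Finally, the corrected p value covers the voxels within one contrast. If you treated all three group comparisons as equally primary, 0.02 would become borderline. If severe versus sighted was the main planned comparison, it stands.

You could reasonably conclude that severe congenital visual impairment is associated with lower grey matter volume around primary visual cortex in this sample, consistent with early visual input shaping its development. The result does not establish cortical thinning or neuronal loss, or separate lack of experience from degeneration along the visual pathway. The other comparisons have too little power to show that milder impairment has no effect, that there is a severity threshold, or that the rest of the brain is unaffected.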